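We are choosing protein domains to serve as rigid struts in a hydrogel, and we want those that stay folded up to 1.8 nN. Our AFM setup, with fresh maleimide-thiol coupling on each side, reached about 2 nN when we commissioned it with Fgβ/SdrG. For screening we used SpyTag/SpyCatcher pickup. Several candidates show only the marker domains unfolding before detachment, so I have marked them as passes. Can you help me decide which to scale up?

A pulling trace tests a domain only up to the force at which its tether broke. Your commissioning value probably reflects maleimide anchors reinforced by ring hydrolysis over repeated reversible pulls. Covalent tethers are loaded once, with little time for that reaction, and may never have reached 1.8 nN.

This effect is only thinly documented, so read the detachment forces from each candidate's single-tether traces. Mark candidates that fell short of your threshold as unresolved, and retest them with Fgβ/SdrG. Scale up only those that repeatedly stayed folded at 1.8 nN.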